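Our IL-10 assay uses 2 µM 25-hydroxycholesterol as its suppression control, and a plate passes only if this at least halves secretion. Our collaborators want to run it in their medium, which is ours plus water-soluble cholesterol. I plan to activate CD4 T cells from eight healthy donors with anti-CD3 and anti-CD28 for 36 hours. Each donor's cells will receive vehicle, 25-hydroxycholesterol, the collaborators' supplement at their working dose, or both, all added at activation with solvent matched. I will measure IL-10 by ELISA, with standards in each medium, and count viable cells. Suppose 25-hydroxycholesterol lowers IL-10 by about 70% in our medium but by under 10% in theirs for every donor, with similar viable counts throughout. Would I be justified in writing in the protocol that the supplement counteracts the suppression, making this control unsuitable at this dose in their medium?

A drop of 70% against one of under 10%, repeated within each of eight donors, is far more than ordinary ELISA scatter would produce. Similar viable counts make cell loss a poor explanation, the solvent is matched, and standards in each medium cover the possibility that the supplement changes how IL-10 is detected. Could the supplement itself lower secretion so far that nothing is left to suppress? Your supplement-only wells show that directly, and provided they sit within the standard curve, the percentage means what it appears to mean.

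The composition of the supplement deserves more thought. Water-soluble cholesterol is usually cholesterol carried in methyl-beta-cyclodextrin, with several carrier molecules for each sterol. If your collaborators use tens of micromolar cholesterol, they are adding something like a hundred micromolar cyclodextrin or more, against your 2 µM oxysterol. Sterols exchange through this carrier within minutes, so over 36 hours it could well change how much 25-hydroxycholesterol reaches the cells. Alternatively, the delivered cholesterol could replace what the cells lose when the oxysterol shuts down their sterol synthesis and uptake. Your four conditions would look the same either way.

Does your sentence depend on which is true? You are naming the whole supplement, at their working dose, added when it would be in a real run. Whether it holds the oxysterol in the medium or rescues the cells from within, a plate needs 50% suppression to pass and would get less than 10%. Good plates would fail routinely. A carrier-only arm would begin to matter if you wanted to say that cholesterol itself restores IL-10 production, but no result from that arm would make this control usable in their medium.

So yes, with those results you would be justified, and I would run the experiment as designed. Write that the supplement at their working concentration counteracts suppression by 2 µM 25-hydroxycholesterol, making that control unsuitable in their medium. I would be confident of that statement while remaining quite unsure of the mechanism.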